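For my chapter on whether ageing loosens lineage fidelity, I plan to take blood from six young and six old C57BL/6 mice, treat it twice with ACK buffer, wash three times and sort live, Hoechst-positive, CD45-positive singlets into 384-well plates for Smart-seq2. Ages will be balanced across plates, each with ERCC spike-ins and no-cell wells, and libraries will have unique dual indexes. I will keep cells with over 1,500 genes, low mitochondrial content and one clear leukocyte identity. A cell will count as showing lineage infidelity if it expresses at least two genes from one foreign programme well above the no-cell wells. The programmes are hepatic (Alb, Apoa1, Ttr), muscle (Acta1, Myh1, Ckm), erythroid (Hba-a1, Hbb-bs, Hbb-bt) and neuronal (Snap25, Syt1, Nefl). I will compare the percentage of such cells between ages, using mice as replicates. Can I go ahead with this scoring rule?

One of your four foreign programmes is abundant in the very tissue you are sampling. Blood contains reticulocytes packed with Hba-a1, Hbb-bs and Hbb-bt transcripts, and ACK lysis releases that RNA around your leukocytes. Three washes will remove most of it, but RNA and red-cell remnants can stay attached to cells. A leukocyte carrying them is still a live, Hoechst-positive, CD45-positive singlet with over 1,500 genes and one clear identity. Because the globin transcripts travel together, requiring two offers little protection.

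You might expect the no-cell wells to cover this. They measure contamination from reagents and handling, and at best a little sorted fluid, but they cannot measure what arrives stuck to a cell or inside a phagocyte. A contaminated leukocyte could therefore sit well above your threshold.

Now consider age. Old mice may have mild anaemia, more reticulocytes or different red-cell clearance, any of which could increase carryover. You could then see a consistent difference across mice that looks just like your hypothesis. Balanced plates deal with batch effects, unique dual indexes largely remove index hopping, and using mice as replicates avoids inflating your sample size, but none addresses a bias originating in the blood itself.

The hepatic, muscle and neuronal genes have no comparable source in a clean blood draw, so I am much less worried about them. I expect those calls to be rare, which makes it quite likely that globin would dominate your combined percentage.

So I would not use the rule as written. Remove the erythroid programme from the score and go ahead with the other three. Report globin separately for each mouse as a measure of likely carryover, without interpreting it as lineage infidelity.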